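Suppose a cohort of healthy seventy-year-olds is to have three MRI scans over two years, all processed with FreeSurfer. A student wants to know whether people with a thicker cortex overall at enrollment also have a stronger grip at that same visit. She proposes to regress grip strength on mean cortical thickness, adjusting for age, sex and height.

1. What would a hasty rejection of her plan get wrong?

It would treat her predictor as a rate of thinning. She is comparing thickness at enrollment, so no slopes are estimated.

2. When would mean thickness disappoint?

It would disappoint if chosen to make individual two-year changes dependable. Its change is scarcely more reliable than a typical region's, and such questions call for six to eight years.

3. What should she do?

Overall thickness matches her question, and follow-up length is irrelevant to it. She should run the regression as proposed.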